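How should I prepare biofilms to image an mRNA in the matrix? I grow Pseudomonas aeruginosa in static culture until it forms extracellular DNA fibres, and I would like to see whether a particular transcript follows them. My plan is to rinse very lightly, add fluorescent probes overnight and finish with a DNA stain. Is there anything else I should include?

Yes, add a limited DNase I digestion before the probes. RNA on these fibres is complexed with the DNA, probably as hybrids, so an intact matrix gives little or no signal even when your transcript is present.

Take unfixed biofilms aged three to five days and incubate them with 0, 0.02, 0.05 or 0.1 mg/mL RNase-free enzyme for 30 minutes at 37°C. The buffer is 100 mM Tris, pH 7.5, with 25 mM MgCl2 and added CaCl2. Rinse with nuclease-free water, then hybridise and stain.

You want the least enzyme that produces convincing signal along fibres that still hold together. This tends to be 0.05–0.1 mg/mL, where you can expect severalfold brighter labelling. Fibres start fading and breaking at the top of that range. Save the zero-enzyme sample to show the original architecture.

Digest your scrambled-probe and knockout controls identically, because otherwise they would be dark regardless of specificity. Support for these doses comes from only a few transcripts and sample types, so repeat the series whenever your material or enzyme batch changes.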